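This guidance is for estimating how much of a membrane-permeabilizing peptide is bound to lipid vesicles. For the cationic peptide L18W-PGLa on anionic POPE:POPG (3:1) vesicles in physiological salt, equi-activity analysis of dye leakage gives partition coefficients up to about eight times those from tryptophan spectra. The tryptophan coefficient also varies non-monotonically with both peptide and lipid concentration, shifting twofold or more with lipid.

Equi-activity analysis fits the total peptide P that gives a fixed leakage against lipid concentration L, using P = x(L + W/K). Here x is the apparent bound peptide per lipid, K is the apparent mole-fraction partition coefficient, and W is the water concentration, 55.3 M at 37°C.

The gap may arise because leakage reflects insertion, translocation and defect formation as well as binding. Alternatively, the spectra may count surface-bound peptide with a water-exposed tryptophan as free. Comparing different concentration ranges could also contribute.

Check both estimates at two or three identical peptide and lipid concentrations against free peptide measured after removing the vesicles by ultrafiltration or centrifugation. Include a lipid-free recovery control, and match the buffer, temperature and incubation time.

For routine measurement, the first thing to try is spectral decomposition, which requires a tryptophan whose emission shifts on binding. One way is to equilibrate dye-free samples for 1 hour, excite at 280 nm while stirring, and subtract vesicle blanks. Fit a known concentration of peptide in buffer with a log-normal band, peaking near 355 nm. Then fit each sample with two such bands, fixing the free band's position and width while varying its amplitude and all the bound band's parameters. Expect the bound band near 330 nm.

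Free peptide F is the reference concentration times the ratio of sample to reference free-band amplitudes. Then x = (P − F)/L and K = xW/F. Measure across the peptide and lipid concentrations of your leakage incubations, before any dilution.

With other peptides, lipids, salt levels or dyes, label both coefficients as apparent anyway, and run the check before a large binding series. Do not use the eightfold gap as a correction factor.

Equi-activity analysis remains a way to estimate doses giving equal leakage within the fitted lipid range. When L greatly exceeds W/K for the lower coefficient, either method gives x near P/L, but by the spectral estimate even 1 mM lipid can leave about half the peptide free. Otherwise, default to spectral decomposition at your working concentrations, and rely on separation where it disagrees with the spectra.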